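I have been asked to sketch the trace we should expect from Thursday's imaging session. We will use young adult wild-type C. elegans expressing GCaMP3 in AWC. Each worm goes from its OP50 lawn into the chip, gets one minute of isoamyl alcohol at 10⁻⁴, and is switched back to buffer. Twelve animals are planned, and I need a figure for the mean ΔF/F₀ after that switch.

Feeding can effectively switch off AWC's response to the end of a brief odor pulse. Our worms come straight from food, so I should draw a flat mean, with ΔF/F₀ near zero. Shrinking the familiar peak would still predict a response that needs prior food deprivation.

If we want that peak, I must hold worms on a food-free plate, find the interval in a pilot, and match it across animals, counting chip time. Results from other labs are mixed, so I will check by imaging fed and starved worms on Thursday.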